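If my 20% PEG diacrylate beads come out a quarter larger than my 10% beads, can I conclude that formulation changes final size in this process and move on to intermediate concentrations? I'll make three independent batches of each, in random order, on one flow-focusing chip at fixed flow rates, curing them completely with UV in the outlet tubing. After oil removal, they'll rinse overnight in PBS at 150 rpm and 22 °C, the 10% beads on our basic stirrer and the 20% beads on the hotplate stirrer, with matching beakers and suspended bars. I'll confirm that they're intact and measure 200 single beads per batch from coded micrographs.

A quarter more in diameter is nearly twice the volume, so any rival explanation has to be able to produce a large change. The one thing that follows formulation systematically in your design is the stirrer, since every 10% batch goes on one and every 20% batch on the other. Replication and random order don't separate those two, so it comes down to whether the stirrer could physically do that much.

If these were still liquid droplets, it could, through breakup or coalescence. But they are completely cured before they reach the beaker, and a covalently crosslinked bead settles to a size set by its network, the solvent and the temperature. Both sets are in PBS at 22 °C, with the same speed, beakers and bars. Even if the hotplate's electronics warmed its beaker by a few degrees, PEG diacrylate swelling near room temperature is far too weakly affected to give a twofold volume difference. Small differences in mixing could alter the rate of rinsing, but beads of microfluidic size should equilibrate well within a night.

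Mechanical damage is the other route, particularly for the softer 10% beads. Suspended bars avoid grinding them against the glass, and you are confirming that they are intact. Measuring single beads excludes clumps, and coding the micrographs guards against biased selection. Three independent batches in random order also let you see the difference against batch scatter and chip drift.

The direction might seem surprising, since a more concentrated network usually holds less water per unit of polymer. However, concentration also changes viscosity, interfacial tension and the amount of polymer in each droplet, so larger final beads are plausible. You won't know how much comes from droplet formation and how much from swelling, but your claim about final size in this process covers both.

If that difference shows up consistently across your batches, attribute it to formulation and move on to the intermediate concentrations, with the stirrers as planned.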